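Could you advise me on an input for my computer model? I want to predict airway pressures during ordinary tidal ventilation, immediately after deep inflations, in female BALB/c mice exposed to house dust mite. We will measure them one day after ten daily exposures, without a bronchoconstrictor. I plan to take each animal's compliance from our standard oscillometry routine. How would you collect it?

Compliance varies with lung volume and inflation history, so match the measurement to your prediction. Oscillometry falls short when the aim is to detect these mice's roughly one-third deficit in full-range loops from degassed lungs. You need tidal compliance just after deep inflations, which is precisely what oscillometry measures, even if it comes out nearly normal.

Set the end-expiratory pressure you intend to simulate, give the customary deep inflations, and record the small oscillations. Identify the values as oscillometric compliance after deep inflation, and put them straight into your model.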